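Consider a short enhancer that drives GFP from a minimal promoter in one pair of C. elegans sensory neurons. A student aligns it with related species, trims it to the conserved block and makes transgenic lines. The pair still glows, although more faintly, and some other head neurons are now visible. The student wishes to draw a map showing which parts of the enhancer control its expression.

The map cannot yet mark the ends as dispensable. Enhancers can interleave activation and repression, so a trimmed core may reach its target through broad activity that the intact element controls differently. That same core can be entirely silent between substituted ends.

Take the shortest specific fragment, including sequence beyond the conserved block, as the reference. Delete each flank alone and both together, then make the same three changes by substitution at constant length. Score target and other cells separately, and test the core in reverse orientation. Split and block-mutate the core to seek opposing activities, then repeat informative mutations in the reference.

If deletion and substitution disagree, try a second replacement sequence and intermediate native truncations. An accidental repressor site is less likely when nonoverlapping substitutions each abolish expression. Confirm silence in several independent lines carrying a transformation marker, alongside the reference.

State necessity and sufficiency only for the contexts tested. Evidence for this behavior is narrow, and neither its frequency nor its relevance to endogenous loci is established.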